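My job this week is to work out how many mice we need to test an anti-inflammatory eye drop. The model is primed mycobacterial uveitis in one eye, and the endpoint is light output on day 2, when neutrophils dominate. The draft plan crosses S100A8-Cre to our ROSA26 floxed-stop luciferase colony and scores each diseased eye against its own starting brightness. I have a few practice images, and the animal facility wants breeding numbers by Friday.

Ordinarily I would put the variance of those fold changes into a power calculation, but that assumes they measure uveitis. In living S100A8-Cre mice, an eye full of neutrophils can look like its healthy partner, possibly because glowing skin masks it. An effective drop could then appear useless. Background also shifts between sessions, so fold change can suggest a response when the whole head has simply brightened.

I will request LysM-Cre breeders and score every session as D = (inflamed eye flux − fellow eye flux) / flux from fur atop the head.

The evidence favoring LysM is slim, so a pilot comes before the sample size. I need D in intact mice to exceed baseline and sham values and to follow flow cytometry. Repeats wobble by roughly a fifth, so I will average three or four exposures. The spread of D between pilot animals then goes into the power calculation.

D is a relative myeloid signal. Any claim that the drop lowers neutrophil numbers will need cytometry too, so I must budget for that.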